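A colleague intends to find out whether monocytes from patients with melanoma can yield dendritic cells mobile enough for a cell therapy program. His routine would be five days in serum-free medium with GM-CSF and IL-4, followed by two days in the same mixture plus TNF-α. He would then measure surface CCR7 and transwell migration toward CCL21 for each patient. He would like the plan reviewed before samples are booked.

The last two days should change. In ordinary serum-containing cultures of human dendritic cells, IL-4 during TNF-α maturation takes away at least half of surface CCR7 and reduces migration and T cell stimulation. That is not established for patients' cells grown without serum, but he risks blaming the patients for a weakness caused by his medium, so he should omit it as a precaution. After differentiation, he should wash the cells thoroughly and give them 48 hours in fresh serum-free medium containing 1000 U/mL GM-CSF, 20 ng/mL TNF-α and no IL-4.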